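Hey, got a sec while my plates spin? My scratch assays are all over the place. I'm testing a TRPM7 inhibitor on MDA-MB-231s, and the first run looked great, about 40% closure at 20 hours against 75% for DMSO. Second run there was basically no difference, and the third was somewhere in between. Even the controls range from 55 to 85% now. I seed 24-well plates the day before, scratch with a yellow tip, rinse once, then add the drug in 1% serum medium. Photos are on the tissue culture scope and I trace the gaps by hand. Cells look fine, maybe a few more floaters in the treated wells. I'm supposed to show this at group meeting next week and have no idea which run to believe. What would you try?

I wouldn't pick a run yet, since your controls vary almost as much as the effect. My bet is uneven starting confluence and scratch width, followed by imaging different spots.

- Check any time-zero photos for both, then reanalyse blinded as area covered, since percent closure depends on starting width.
- Repeat with counted cells, around 200,000 per well, and scratch only confluent monolayers. Use a ruler, rinse twice and run triplicates.
- Mark the plate underside and photograph identical fields at 0, 8 and 20 hours.
- Use a fresh drug aliquot and check viability, including floaters, because toxicity also slows closure.

If scratches still vary, try silicone culture inserts. At group meeting, show all three runs paired with their own controls and call the effect preliminary.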